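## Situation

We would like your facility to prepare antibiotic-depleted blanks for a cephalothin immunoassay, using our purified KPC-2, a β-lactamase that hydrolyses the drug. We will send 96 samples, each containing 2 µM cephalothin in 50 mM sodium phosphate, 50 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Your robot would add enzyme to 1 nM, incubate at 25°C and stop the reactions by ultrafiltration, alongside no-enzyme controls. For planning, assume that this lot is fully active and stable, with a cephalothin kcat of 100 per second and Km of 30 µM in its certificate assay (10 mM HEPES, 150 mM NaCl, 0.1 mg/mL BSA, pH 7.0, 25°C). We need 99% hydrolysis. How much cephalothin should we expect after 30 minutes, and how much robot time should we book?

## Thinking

I need the residual concentration at filtration, so I begin with the rate. The certificate gives a maximum of 0.1 µM per second at 1 nM enzyme. Integrating Michaelis-Menten kinetics from 2 µM to 20 nM gives (30 × ln 100 + 1.98)/0.1 seconds, or about 23 minutes. At 30 minutes, roughly 5 nM would remain.

That requires the certificate's kcat/Km to hold in these samples, because the substrate is far below Km. A fall of only about 22% would miss the target. Temperature, pH and BSA match, and activity and stability are stipulated. Ionic strength is broadly similar, since phosphate makes up for the lower salt. Product cannot exceed 2 µM, so it would have to bind surprisingly tightly to matter.

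The remaining difference is 50 mM phosphate in place of HEPES. I know that class A β-lactamases such as KPC-2 hold the substrate's carboxylate in a pocket that can also bind small anions, including phosphate and sulfate. Phosphate could therefore compete with cephalothin, even with perfectly healthy enzyme. Saturating substrate would hide this, whereas 2 µM exposes it fully. Apparent Km would rise by a factor of one plus the phosphate concentration divided by its inhibition constant, so even a constant near 175 mM would consume the whole margin.

I do not know that constant. For illustration, 25 mM would triple Km, leaving about 280 nM at 30 minutes and requiring about 70 minutes. A value near 5 mM would leave over half the drug and require roughly four hours. The no-enzyme controls would not warn me beforehand.

I think inhibition is likely enough that I cannot promise 5 nM, and I would plan for tens to hundreds of nanomolar, possibly more. Before committing the 96 samples, I will run one time course in their exact buffer, measuring intact cephalothin by LC-MS. I will provisionally reserve four hours plus handling, then set the final booking from the measured time to fall below 20 nM.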